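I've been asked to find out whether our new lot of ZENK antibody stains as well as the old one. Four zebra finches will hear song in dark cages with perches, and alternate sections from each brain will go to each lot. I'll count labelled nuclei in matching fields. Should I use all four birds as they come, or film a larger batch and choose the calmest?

I notice that the stimulus can change behaviour, which also feeds my readout. That misleads whenever one side of a comparison gets more of the extra input. Song often makes finches hop even in darkness, and hopping induces ZENK around the song nuclei, so a comparison with silence can label movement areas auditory.

My birds may well hop too. But both sides of my comparison come from the same brains, so whatever hopping induces will be offered equally to both lots. I am also making no claim about why the protein is there.

I'll use all four as they come, with no screening or extra birds. I'll stain neighbouring sections together under identical conditions, and compare counts and background within each pair.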